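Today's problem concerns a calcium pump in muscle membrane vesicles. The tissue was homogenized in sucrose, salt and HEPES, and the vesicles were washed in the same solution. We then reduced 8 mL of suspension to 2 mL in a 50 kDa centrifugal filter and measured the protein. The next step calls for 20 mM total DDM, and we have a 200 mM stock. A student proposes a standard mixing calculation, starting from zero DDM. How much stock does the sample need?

The student is right, and it is worth seeing why. A centrifugal filter complicates this calculation when detergent is in the sample during the spin. You then need to know how much stayed behind, and setting the micelle mass beside the cutoff will not tell you. Dilute DDM runs through a 50 kDa polyethersulfone device but collects in a cellulose one with the same number on the box. The starting concentration matters too. In that situation you would need a retention factor measured under matching conditions.

Now read the ingredients of our buffer: sucrose, salt and HEPES. The pump is still in its native membrane, and it has never met detergent. There was no free DDM for the filter to retain and none bound to the protein. Whichever membrane was in that device, the amount present is zero, so we go ahead as usual.

First, take the volume you actually recovered, which is 2 mL. The original 8 mL plays no further part.

Second, write the balance. The detergent delivered in a stock volume V must equal the target concentration times the final volume. With volumes in millilitres, 200 × V = 20 × (2 + V).

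Third, rearrange it. The stock volume is target × sample volume / (stock concentration − target), which is 40/180 mL, or about 222 µL.

Fourth, check your arithmetic. You are adding 44.4 µmol and finishing with 2.222 mL, which gives 20 mM. Your protein concentration falls to nine tenths of the measured value, so note that as well.

Then add the stock, mix gently and incubate as the protocol directs. You have no reason to run a buffer spin or a detergent assay for this step. Pipette the 222 µL and carry on with the solubilization.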